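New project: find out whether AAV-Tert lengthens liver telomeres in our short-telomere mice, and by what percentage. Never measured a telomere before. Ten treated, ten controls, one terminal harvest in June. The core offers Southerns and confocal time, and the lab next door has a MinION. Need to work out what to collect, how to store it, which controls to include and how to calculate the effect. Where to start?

Start by booking pulsed-field telomere Southerns (TRF) with the core as your primary measurement, and pilot them now on two or three spare short-telomere and wild-type livers. That tests your preparation and shows whether ten per group can detect a modest gain. Add Q-FISH on sections, since untransduced cells can dilute a hepatocyte effect in bulk DNA.

In June, sample the same lobe from every mouse. Snap-freeze four or five 30 to 50 mg pieces and store them at −80°C for DNA, RNA and telomerase activity. Fix a thin slice in neutral buffered formalin for 24 hours, transfer to 70% ethanol and embed in paraffin. Freeze spleen too, as a poorly transduced reference. Extract high molecular weight DNA using wide-bore tips without vortexing, keep it at 4°C, and allow 3 to 5 µg per lane.

Controls should ideally receive the same capsid and dose without Tert, and be matched for age, sex and generation, with littermates split between groups. Measure vector genomes and Tert expression to make a negative result interpretable. Blind the samples, mix groups across gels and staining batches, and include a common reference in each. For Q-FISH, image at least 100 hepatocyte nuclei per mouse at fixed, unsaturated settings, using intensity per spot because ploidy varies.

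Calculate one mean TRF per mouse. Percentage gain is 100 × (treated mean − control mean) / (control mean − S), where S is the subtelomeric DNA in the fragments. S is roughly 10 kb for C57BL/6 cut with HinfI, so ignoring it could understate your percentage two- to threefold. It may differ with strain and enzyme, so estimate it in the pilot: load equal amounts of digested DNA from short and long samples of the same background on one gel, regress mean TRF on total lane signal, and take the intercept at zero signal.

Report the percentage with a 95% confidence interval from bootstrapping mice, show how it changes across plausible values of S, and compare groups by Welch's t-test. Give the kb difference too, since S cancels there. A single harvest shows whether telomeres are longer than in controls, but separating elongation from slower loss requires a baseline group.

The MinION measures repeats directly, so it is the better choice if your pilot TRFs are within a few kb of S or you need the distribution of individual telomeres. It requires telomere enrichment and dedicated analysis, so reserve a frozen piece and try it on your pilot DNA first.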